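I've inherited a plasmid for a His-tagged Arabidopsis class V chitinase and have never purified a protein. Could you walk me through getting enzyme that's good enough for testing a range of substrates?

Nickel purification followed by buffer exchange should be enough. First sequence the plasmid to confirm that the tag is in frame and the plant signal peptide is absent.

Assuming a T7 vector, transform BL21(DE3) and grow 500 mL in LB with antibiotic at 37 °C to an OD600 of 0.6. Add 0.2 mM IPTG and shake overnight at 18 °C to favour soluble protein. Process an empty-vector culture alongside as your assay control.

Keeping everything cold, resuspend the cells in 20 mL of 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole, pH 8 (7.5 if the tagged protein's isoelectric point is near 9). Sonicate in bursts, spin at 15,000 g for 30 minutes and mix the supernatant with 1 mL Ni-NTA resin for an hour. Pour into a column, wash with 20 mL of buffer containing 25 mM imidazole, and elute five 1 mL fractions with 250 mM.

Run every fraction, including the pellet, on SDS-PAGE. Pool those with one dominant band, expected near 40 kDa without a fusion partner, and desalt into 20 mM phosphate, 100 mM NaCl, pH 7. Measure A280, confirm activity on chitohexaose and freeze aliquots at −80 °C.

If the prep is dirty, add size exclusion. If the protein is insoluble, try less IPTG at 16 °C, then an MBP fusion.

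If you test Nod factors, routine handling or an acidic assay may hide cleavage even when chitohexaose is cut. Before accepting a negative, purify at pH 7.5, immediately add an equal volume of glycerol, neutralise and dilute the fresh enzyme straight into a pH 7 assay.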